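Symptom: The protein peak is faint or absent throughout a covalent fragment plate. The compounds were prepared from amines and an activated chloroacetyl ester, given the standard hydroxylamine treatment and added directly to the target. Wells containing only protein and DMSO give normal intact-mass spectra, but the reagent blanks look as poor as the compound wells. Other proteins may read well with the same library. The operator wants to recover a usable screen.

Likely cause: Failure in the blanks points to a shared reagent, and hydroxylamine is the first to check. Some proteins lose their signal in it even when near relatives are unaffected. Destabilisation is a proposed but unproven explanation. Reinjecting or replacing the protein leaves the exposure unchanged.

Diagnosis: Set up the target with solvent, hydroxylamine only, quenched amine-free reagents and unquenched amine-free reagents. Match the screen's buffer, time and temperature. Examine raw protein intensity along with any mass shifts.

Remedy: When intensity drops with hydroxylamine and the unquenched blank shows mainly unmodified protein, rerun with mixtures that have never been quenched. Keep reagent-only wells on each plate to track ester acylation, seen as increments of about 76 Da. Should that background dominate, lower the ester excess or purify the library. No substitute quencher or generally safe dose has been established.

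Verification: Require one adduct of the predicted mass, at a level above the purified parent fragment at matching concentration. Remove compounds that attach repeatedly, rank only within the same protein and treatment, and retest candidates in pure form.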